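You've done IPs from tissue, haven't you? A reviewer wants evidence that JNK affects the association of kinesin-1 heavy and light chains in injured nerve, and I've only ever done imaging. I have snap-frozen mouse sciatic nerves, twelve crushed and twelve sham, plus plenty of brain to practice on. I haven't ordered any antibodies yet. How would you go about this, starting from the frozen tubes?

I'd immunoprecipitate endogenous heavy chain and blot for light chain. Crush versus sham only tests injury, though, so implicating JNK needs inhibition, ideally in a new crushed cohort given an inhibitor or vehicle. With frozen tissue alone, you can test whether active JNK added to sham lysate with ATP changes association.

Order an IP-validated KIF5 antibody (H2 is a classic), rabbit anti-KLC1, matched IgG, and phospho-JNK and IP-validated total JNK antibodies. Optimize on brain at nerve-sized protein amounts, then try one nerve.

Pool three nerves per sample, giving four replicates per group. Pulverize equivalent segments under liquid nitrogen and homogenize in 400 µl cold 50 mM Tris pH 7.5, 150 mM NaCl, 1% NP-40 and 1 mM EDTA, with protease and phosphatase inhibitors. Leave on ice for 30 minutes, spin at 16,000 g for 15 minutes, and avoid the floating myelin.

Save 5% as input. Rotate equal protein, roughly 300 µg, with 2 µg antibody for three hours at 4°C, add 20 µl magnetic protein G beads for another hour, wash three times and heat in sample buffer. Run IgG alongside.

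Compare light chain divided by heavy chain in each IP, and check phospho-JNK in inputs. Crushed nerve accumulates mouse IgG, which runs just below light chain, so use a cross-adsorbed anti-rabbit secondary.

An unchanged ratio can't exclude an effect confined to the small share of kinesin bound to JNK. To look there, measure the same ratio in a total JNK IP. That may take milligrams of lysate and may not recover kinesin, so test it on brain before committing any nerves.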